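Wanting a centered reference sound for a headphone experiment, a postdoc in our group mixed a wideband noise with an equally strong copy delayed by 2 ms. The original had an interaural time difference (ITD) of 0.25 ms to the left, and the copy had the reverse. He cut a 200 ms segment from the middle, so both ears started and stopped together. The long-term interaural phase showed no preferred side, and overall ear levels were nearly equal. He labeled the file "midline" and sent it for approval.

This file should be expected to pull left. Trimming removes the original's head start, but the overlap itself favors the leading noise.

The cochlea divides noise into bands whose envelopes fluctuate deeply. ITDs tend to indicate the lead as an envelope climbs and the lag as it drops. His long-term average cancels these tendencies, whereas listeners seem to give the climbs more weight.

To expose the bias, he should pass both channels through gammatone filters covering 0.2–1.5 kHz and take Hilbert envelopes and phases. Interaural phase divided by 2πf gives the running ITD at band frequency f. He should convert each envelope's derivative to a z-score, compute 1/(1+exp(−z)), and multiply the two ears' values. ITD histograms with these weights, averaged over bands and about 100 fresh noises, should lean left while unweighted ones remain centered.

Level cues are unlikely to offset this. At 2 ms they alternate across frequency, unlike the consistent pull toward the lag when delay equals ITD. The weighting is a plausible account rather than an established mechanism, so he should confirm the side with listeners. For his reference, he can send one identical noise to both ears.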